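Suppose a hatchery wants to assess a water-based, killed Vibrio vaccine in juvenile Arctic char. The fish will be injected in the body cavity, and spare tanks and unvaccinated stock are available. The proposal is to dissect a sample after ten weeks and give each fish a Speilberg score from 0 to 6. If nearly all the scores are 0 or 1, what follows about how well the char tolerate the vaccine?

Start with how a fish becomes a number. On the day of dissection it has some amount of adhesion, some amount of pigment and some amount of abdominal fluid. The examiner matches it to descriptions that mainly concern adhesions. Pigment enters only at grades 5–6, and fluid never enters. A normal fish and a swollen fish without adhesions can therefore receive the same score. All that follows from a 0 or 1 is that adhesions were absent or slight that day.

This would matter little if pigment and fluid always accompanied adhesions, but they do not. In juvenile rainbow trout at 15 °C, plain Aeromonas salmonicida bacterin commonly produces single pigment spots about three weeks after injection. With CpG adjuvant added, most fish are distended with fluid. Scores stay low in both cases.

Next consider the date. The distension in those trout is gone by ten weeks, so even a complete description of a late sample cannot recover it. The frequency of these reactions in char given a Vibrio vaccine isn't established, and the hatchery needs a design that could reveal them.

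1. Since a reaction can pass, examine fish at about three weeks as well as ten.
2. Since the score omits fluid, record distension and abdominal fluid as findings in their own right.
3. Since low scores conceal pigment differences, grade pigmentation and adhesions separately from 0 (none) to 3 (extensive), retaining the Speilberg score for adhesions.
4. Since some changes arise without vaccine, as occasional late spots do in buffer-injected trout, sample buffer-injected and uninjected char on both dates.
5. Since grading involves judgement, keep the groups alike and blind the examiner.

If vaccinated char have more pigment or fluid than buffer controls while scoring similarly low, the scale is missing a reaction. Base the tolerance verdict on adhesions, pigment and fluid across both dates.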